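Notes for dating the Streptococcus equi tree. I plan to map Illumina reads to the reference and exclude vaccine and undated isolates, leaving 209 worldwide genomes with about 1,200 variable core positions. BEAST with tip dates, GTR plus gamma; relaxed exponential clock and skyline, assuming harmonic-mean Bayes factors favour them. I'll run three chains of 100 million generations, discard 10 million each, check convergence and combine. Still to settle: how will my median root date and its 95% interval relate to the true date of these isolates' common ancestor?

Let's size up the information first. We have about 1,200 variable positions in a core of roughly 2 Mb, so repeat hits are rare and saturation won't hide deep time. A plausible bacterial rate is of the order of one substitution per genome per year. Sampling over decades would then add tens of changes per lineage, enough to calibrate a root that is tens to perhaps a hundred changes deep. We should confirm that signal by shuffling dates. If we load only variable sites, we should also supply the constant-site counts, though their omission mainly distorts the per-site rate.

Could our models manufacture the date? Harmonic-mean Bayes factors are unreliable, and carriage may make lineages evolve at different speeds. But to spoil the answer, the model choice must shift the root beyond an interval probably spanning many decades. The exponential clock already allows branch rates to vary about as much as their mean, and the skyline imposes little fixed demographic shape. Reasonable alternatives will probably move the median within that broad interval. Reruns with a lognormal clock and a constant population would show how much.

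Recombination could add false depth, but S. equi is highly clonal, and with mobile elements outside our core it should contribute little.

So, given temporal signal and converged chains, we expect the 95% interval to contain the true date, with the median a reasonable estimate that may be off by a few decades. The interval will probably stretch further on the older side. We should report both as dating these 209 isolates' common ancestor, which may be much younger than strangles itself.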